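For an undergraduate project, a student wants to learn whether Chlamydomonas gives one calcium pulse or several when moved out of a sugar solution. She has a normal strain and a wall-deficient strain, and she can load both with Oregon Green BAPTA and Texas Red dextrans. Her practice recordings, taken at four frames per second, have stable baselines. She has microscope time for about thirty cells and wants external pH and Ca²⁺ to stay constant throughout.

Sensitivity to one osmotic stimulus does not predict sensitivity to another: wall-deficient cells can spike more readily than walled cells in salt, yet remain quiet when osmolarity drops.

**1. Which strain deserves her microscope time?**

The walled strain does, and roughly half to two-thirds of its cells should respond. Picking the mutant because it ought to swell freely risks a session of flat traces. The evidence is slight and the mechanism unsettled, so she could check by comparing them under identical conditions.

**2. How large should the osmotic step be?**

It should end close to pure water, since modest steps tend to do nothing. She should acclimate cells for an hour in buffer plus 100 mM sucrose, then switch rapidly to tenfold-diluted, sucrose-free buffer with Ca²⁺ and pH matched.

**3. What should count as a pulse?**

She should divide each lightly smoothed green/red ratio by its fitted baseline and count excursions above 1.03 spanning at least two consecutive frames, checking resting cells for false alarms. Pulses average around 6% with these dyes, so demanding 10% could make a train look like one pulse or none.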